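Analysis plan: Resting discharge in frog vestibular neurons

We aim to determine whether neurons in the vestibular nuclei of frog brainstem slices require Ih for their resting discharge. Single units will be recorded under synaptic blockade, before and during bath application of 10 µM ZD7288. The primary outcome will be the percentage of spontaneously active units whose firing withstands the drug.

The analysis window will be tied to measured loss of Ih, since a unit that fires during incomplete block cannot be classed as independent of it. A conventional brief application is inadequate in the superficial dorsal horn of 500 µm adult mouse slices at 22 °C, where near-total block at this concentration can take well over an hour. Whether frog brainstem behaves similarly is an open question, so the 90 minutes that works in those slices will serve only as our provisional duration.

A voltage-clamp pilot will track drug and vehicle cells at our working depth, temperature and flow. Every five minutes, we will step from −62 to −132 mV for 1.5 seconds and calculate Ih as steady-state current less instantaneous current. The exposure will be fixed where block is nearly total and vehicle currents are holding steady.

Duration-matched vehicle recordings will estimate rundown of firing. We will divide each unit's spontaneous rate in the final five minutes by its rate in the five minutes preceding ZD7288, and classify it as resistant only when that ratio exceeds 0.20.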